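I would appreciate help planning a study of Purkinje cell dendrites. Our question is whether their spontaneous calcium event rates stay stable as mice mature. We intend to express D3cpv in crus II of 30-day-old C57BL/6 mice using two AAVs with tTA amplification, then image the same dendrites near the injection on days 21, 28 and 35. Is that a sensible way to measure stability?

These recordings come from cells that keep making indicator after infection, and those cells have a limited useful life. With your system, Purkinje cells last to about day 20, before your first session. Interneurons labeled with AAV2/1-hSyn-D3cpv last only to about day 6. The ensuing damage is evident in images, but its effect on event rates is unmeasured.

Give 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the viruses, and install the window 24 hours later. This stretches Purkinje imaging to about six weeks without preventing eventual damage.

First, test your working dose and a tenfold dilution in two or three mice each. Take stacks every 2–3 days from day 3 through day 38, watching for blebs and lost cells. Dim cells can die while bright ones survive, so don't rely on brightness.

Why do they die? Nobody knows yet. Concentrated virus, contaminants and indicator overload are all possible.

Keep your plan if the working dose is harmless, or dilute if only that stays healthy and bright enough. Otherwise, pilot the mannitol protocol and put your last session 2–3 days before any damage.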